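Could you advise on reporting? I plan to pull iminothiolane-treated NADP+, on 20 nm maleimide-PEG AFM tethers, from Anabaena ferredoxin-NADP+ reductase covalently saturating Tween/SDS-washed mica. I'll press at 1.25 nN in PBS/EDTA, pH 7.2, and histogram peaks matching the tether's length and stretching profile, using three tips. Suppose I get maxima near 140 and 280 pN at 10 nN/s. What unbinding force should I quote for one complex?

I first wonder whether these peaks could be ordinary sticking. Pressing at 1.25 nN is firm for a protein and could encourage adhesion. However, direct tip adhesion releases close to the surface, whereas the selected events require roughly 20 nm of extension with the shape of stretching PEG. PEG itself adsorbs weakly in saline, and saturating enzyme leaves little exposed mica. Some nonspecific events will pass the filter, but to change the answer they would have to dominate it and produce two distinct maxima. I would more readily expect a broad background.

Next I consider how many complexes can form. The enzyme is roughly 5 to 6 nm across, so a 20 nm tether can reach many molecules in a packed layer, and the number of active tethers at the apex is limiting. The adenine amine reacts poorly with iminothiolane, which probably keeps that number low and makes the attachment chemistry less certain than for a protein. Still, only one or two active tethers are needed. Two sharing the load and breaking together would give approximately twice the single force. If 140 pN were already a double event, I would expect singles near 70 pN and triples near 210 pN, both well above typical noise of roughly 10 to 20 pN.

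At 10 nN/s, reaching 140 pN takes roughly 14 ms, which is easily resolved. Covalent links generally need a nanonewton or more on that timescale, so the noncovalent complex should give way first.

I would quote about 140 pN as the most probable unbinding force for one complex at 10 nN/s in PBS/EDTA, pH 7.2, with the peak width and variation between tips. I would assign 280 pN to two simultaneous ruptures and keep it out of the average. Showing that excess free NADP+ makes both peaks rarer would directly confirm their assignment to the binding site.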